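When several things feed one measurement, reporting it as just one of them exaggerates that one.

Bacterial polysaccharide is estimated from how much Congo red leaves the liquid when a culture is centrifuged. Gentamicin, included to maintain plasmids, can precipitate the dye as well, and this loss is mistaken for binding.

Dye attached to surface amines in a virus-like particle preparation is often credited to those particles. However, vesicles shed by the producing cells purify alongside them and can hold almost all the label. In neither case does the total reveal its own composition.

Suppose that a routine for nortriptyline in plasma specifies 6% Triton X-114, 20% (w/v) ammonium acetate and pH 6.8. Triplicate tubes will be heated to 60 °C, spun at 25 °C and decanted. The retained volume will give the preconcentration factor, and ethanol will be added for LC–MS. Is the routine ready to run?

It treats all that escapes pouring as one phase, so any other liquid will be booked as extract.

| Total | Credited to | Also includes |
|---|---|---|
| Dye lost | Polysaccharide | Precipitation by antibiotic |
| Dye attached | Virus-like particles | Labelled vesicles |
| Volume retained | Surfactant phase | Salty aqueous liquid |

The volume will read high and the preconcentration low. Here the intruder also dilutes the drug and carries salt towards the instrument.

The routine needs amending. With 20–30% ammonium acetate, a second aqueous layer can form under the surfactant, where decanting misses it. Locate the viscous phase in a pilot plasma tube. If there are three layers, pour off the top and slowly aspirate the bottom with a microsyringe. Re-spin to check for leftover aqueous liquid, then measure the surfactant phase and add the ethanol.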